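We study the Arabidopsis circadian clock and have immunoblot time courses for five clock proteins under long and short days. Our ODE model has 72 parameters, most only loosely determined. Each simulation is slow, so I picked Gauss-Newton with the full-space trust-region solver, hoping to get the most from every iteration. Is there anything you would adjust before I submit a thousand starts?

Yes, restrict each step to two dimensions. Orthonormalize the gradient and pseudoinverse Newton direction, project your quadratic model onto them, and minimize it within the trust radius. Solving in all 72 dimensions probably gives Gauss-Newton's inaccuracies more influence, and typically produces fewer successful runs per gradient evaluation.

Not every lab sees this, so send a small batch of identical starts through each solver. Call a run successful within two negative log-likelihood units of the combined best. Check raw successes and successes per gradient evaluation, retaining full-space steps only if they are clearly ahead.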